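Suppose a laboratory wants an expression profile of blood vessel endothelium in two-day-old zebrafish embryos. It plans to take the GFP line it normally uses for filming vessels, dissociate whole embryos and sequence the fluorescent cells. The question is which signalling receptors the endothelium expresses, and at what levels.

A sorted profile pools RNA from everything that passes the gate, whatever its anatomical origin. A transcript unique to one tissue therefore scales with that tissue's share of the RNA. Dividing its normalised level after sorting by its level before gives the factor by which that share changed.

It follows that a rising vessel marker shows enrichment, while only falling markers of other tissues show their removal. Good images establish neither. In fly embryos, sorting on a breathless reporter, a standard tracheal imaging label, merely doubles trachealess, roughly, and leaves transcripts from outside its familiar domains. Whether this fish line behaves similarly is an open question.

To answer it, gate against GFP-free embryos and make small replicate sorts. Calculate the ratio by qPCR for endothelium, blood, muscle, skin, neural tissue and gut, using specific markers readily detected before sorting. Require a high endothelial ratio and near-zero ratios elsewhere. If that fails, try a more restricted label with tighter gating and clump exclusion, then remeasure. Sequence the version that meets both requirements.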